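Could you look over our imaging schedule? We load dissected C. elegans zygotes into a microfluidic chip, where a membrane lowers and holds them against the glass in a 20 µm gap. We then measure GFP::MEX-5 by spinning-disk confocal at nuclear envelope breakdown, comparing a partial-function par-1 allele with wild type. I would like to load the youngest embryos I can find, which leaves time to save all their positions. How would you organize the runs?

Organize them around the moment the membrane lowers, because it compresses embryos just as a coverslip does. Pressure during polarity establishment may scatter mutant values while sparing controls in the same chip.

Let zygotes polarize in their mothers, then dissect and load quickly. Check brightfield as you clamp. For either genotype, require that the maternal pronucleus has already begun moving toward the paternal one. Later stages qualify until envelope breakdown. Exclude younger or doubtful embryos permanently, even those showing two pronuclei.

This precaution rests on one mutant. Test yours by comparing the mean and spread after early and late clamping.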